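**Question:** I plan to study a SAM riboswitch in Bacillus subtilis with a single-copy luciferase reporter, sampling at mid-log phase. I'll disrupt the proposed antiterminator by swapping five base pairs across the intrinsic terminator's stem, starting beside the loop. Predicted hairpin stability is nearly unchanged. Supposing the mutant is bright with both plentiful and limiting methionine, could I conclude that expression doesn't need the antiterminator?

**Best answer:** You would be editing one stretch of sequence with two jobs, and assuming that only one suffers. Shared parts seldom guarantee that. Mutations used to stop HIV integrase binding RNA, for example, also stop it binding a host protein, although checks of folding and catalysis look reassuring.

Your stability prediction offers similarly incomplete reassurance, since it doesn't measure termination. And here the second loss would conceal the first: polymerase needs no antiterminator to pass a broken terminator. You could end up discarding a correct model.

So brightness alone wouldn't support your conclusion. One purine riboswitch terminator is impaired by only four loop-end swaps, with pairing, GC content and U-tract all conserved. The reason is unknown, and yours may tolerate more.

To find out, delete the aptamer, including the antiterminator's upstream strand, from both wild-type and mutant reporters. Extra light from the mutant would then indicate terminator damage. Normal termination would instead suggest an unintended fold in the full leader. Also build up the swaps singly from both ends of the overlap, each with that deletion control, and look for mutants that stay dark in both media and retain normal termination.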